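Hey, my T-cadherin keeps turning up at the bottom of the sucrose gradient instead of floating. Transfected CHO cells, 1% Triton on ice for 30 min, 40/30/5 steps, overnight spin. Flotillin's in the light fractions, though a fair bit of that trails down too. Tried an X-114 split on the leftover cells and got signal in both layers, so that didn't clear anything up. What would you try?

I'd fix the extraction first, since flotillin is trailing too, but I suspect much of your T-cadherin is also stuck in the ER from overexpression.

The quickest check is to treat intact cells with and without PI-PLC (about 0.5 U/ml, 1 hour, 37°C, serum-free), then blot medium and cells. Good release points to the gradient, while poor release suggests retention or a missing anchor.

- If it's the gradient, try 0.5% Triton or twice as many cells, keep everything at 4°C, and Dounce ten strokes. Mix thoroughly to 40% sucrose and spin at about 200,000 g for 18 hours. Transferrin receptor should stay down.
- If it's retained, it should be Endo H sensitive. Use a quarter of the DNA or a stable line, or biotinylate the surface and follow only that pool.
- If it's unanchored, check the construct. A C-terminal tag can disrupt anchoring or be cleaved off, so put tags after the propeptide.

Collect the pellet separately from the 40% layer, since pelleted signal suggests aggregates or trapping in debris, while signal in the load suggests solubilised protein.

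Both X-114 layers often show signal after a single split, so wash each phase twice before interpreting it. If surface protein still won't float, try a detergent-free carbonate gradient, bearing in mind that it tests a different property.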